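A control that produces some of the effect under test makes the treatment look weaker than it is.

To measure a protein's toxicity, cell biologists often divide survival by that of cells expressing only a fluorescent tag. Yet the tag can kill cells with poor protein quality control, probably through the stress of expression. Both numbers fall, and a vulnerable line appears robust.

Plant biologists record hormone-induced calcium signals in the nuclei of cells around leaf pores. The trace of calcium in the usual baseline buffer provokes similar signals, by an unknown route, so the hormone's contribution is obscured. In both cases, the reference has already moved.

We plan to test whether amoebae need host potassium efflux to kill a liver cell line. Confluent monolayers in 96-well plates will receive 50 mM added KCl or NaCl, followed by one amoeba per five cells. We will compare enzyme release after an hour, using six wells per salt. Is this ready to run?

The sole reference is a sizeable intervention, and any protection that it gives will be deducted from the treatment's.

| Part | Protein toxicity | Leaf imaging | Liver cells |
|---|---|---|---|
| Treatment | Test protein | Hormone | KCl |
| Reference | Tag | Buffer | NaCl |
| Reference's own action | Can kill | Triggers signals | May protect |
| What is obscured | Vulnerability | Hormone response | Potassium selectivity |

With intestinal cells, 50 mM NaCl or choline chloride blocks most amoebic killing, for unsettled reasons. For liver cells this is only a suspicion, but it could lead us to dismiss potassium wrongly.

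The plan therefore needs widening. Unlike the buffer's calcium, the control salt can't be omitted, because it accounts for adding salt at all. Titrate KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM, setting killing without added salt to 100%. Include potassium sulfate at half the molarity. Fit each half-inhibitory cation concentration (IC50), and accept selectivity if the potassium salts agree and both controls need reliably higher concentrations.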